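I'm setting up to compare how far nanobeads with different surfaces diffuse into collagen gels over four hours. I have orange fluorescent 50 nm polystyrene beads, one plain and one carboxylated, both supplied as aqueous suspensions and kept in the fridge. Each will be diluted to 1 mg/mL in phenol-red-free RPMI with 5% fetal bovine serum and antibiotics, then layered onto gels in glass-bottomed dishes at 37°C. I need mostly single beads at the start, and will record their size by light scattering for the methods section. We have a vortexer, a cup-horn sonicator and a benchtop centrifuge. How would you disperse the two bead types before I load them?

At 1 mg/mL, 50 nm polystyrene gives you about 15 trillion beads per mL, only some 400 nm apart. Brownian motion then brings each into contact with another about a hundred times a second. If collisions are sticky, clumps form almost at once, so conditions during dilution matter more than how hard you sonicate beforehand.

In the stock, surface charge keeps the beads apart. RPMI shrinks the range of that repulsion to under a nanometer, which particularly threatens the weakly charged plain beads. Its calcium and magnesium are each below a millimolar, so bridging of the carboxylated beads worries me much less.

Working in your favor, serum protein coats the beads and usually keeps them separate. They present about 0.11 square meters per mL, needing roughly 0.2 to 0.4 mg of protein for a layer, and 5% serum supplies around 2 mg. Protein molecules also outnumber beads about a thousandfold and diffuse faster, so they can reach the surface in covering amounts within about a millisecond. Coating should narrowly win in well-mixed complete medium, but could lose in an unmixed pocket of concentrated stock, and cannot happen in serum-free RPMI.

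Fridge storage is harmless unless the stocks froze, and the cup horn should break up loose clusters. Long sonication in medium would risk denaturing protein. The centrifuge adds little, because it won't readily separate doublets from singles at this size. Settling is negligible over four hours, at well under a tenth of a millimeter even for small clusters.

I would vortex each aqueous stock, sonicate it in the cooled cup horn for about two minutes in pulses, then add it slowly to warm, complete medium while vortexing gently. Treat both types identically and load promptly. For your light scattering, read an aliquot at loading and after four hours at 37°C, alongside a medium-only blank. Expect diameters perhaps 10 to 30 nm above those in water from the protein coat, whereas hundreds of nanometers would mean clumping. I am fairly confident this gives mostly single beads, more so for the carboxylated ones.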